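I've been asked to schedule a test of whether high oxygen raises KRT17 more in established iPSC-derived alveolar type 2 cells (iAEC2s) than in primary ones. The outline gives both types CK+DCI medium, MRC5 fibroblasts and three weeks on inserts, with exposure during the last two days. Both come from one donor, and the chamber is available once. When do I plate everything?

Genetic background would be most people's first worry, but the single donor covers that.

What bothers me is giving different kinds of cell the same surroundings and the same clock. A setting that fits one can catch the other well away from its normal state. I remember this from walking studies, where one fitting window spans a signal's plateau but only part of another's rise, which treadmill drift possibly prolongs.

My window is three weeks of coculture, chosen for primary cells. In the one line with evidence, MRC5 cells lower SFTPC and push some iAEC2s into a KRT17-positive transitional state within a week. My controls would already show the change I'm looking for. I might mistake that for fragility, or miss a response on the raised baseline.

So the iAEC2s will go in feeder-free. I'll seed primary cells with fibroblasts 21 days before harvest, and iAEC2s alone seven days before, aiming for similar confluence. Each gets its own normal-oxygen controls, and my report will note that feeders and duration differ.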